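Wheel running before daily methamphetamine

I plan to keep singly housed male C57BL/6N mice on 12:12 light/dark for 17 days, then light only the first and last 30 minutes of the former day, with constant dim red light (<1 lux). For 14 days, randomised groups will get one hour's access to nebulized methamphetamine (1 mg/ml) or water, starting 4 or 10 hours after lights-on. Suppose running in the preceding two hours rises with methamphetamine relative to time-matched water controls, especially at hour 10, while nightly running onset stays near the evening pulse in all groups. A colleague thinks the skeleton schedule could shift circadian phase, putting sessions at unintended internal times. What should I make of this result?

Your colleague's concern is reasonable in principle, because mice on a skeleton schedule can drift or jump to treating the other dark interval as night. However, pulses at the former dawn and dusk generally hold previously entrained C57BL/6 mice well, and red light below 1 lux should have little effect. You also have a phase marker in your own data. A jump would move nightly onset by many hours, and free-running would move it progressively. Onset stays near the evening pulse in every group, so any remaining shift is probably small compared with the six hours between session times. Light can mask running, but a 30-minute pulse could not hide a large advance, since running would appear in the darkness before it.

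The related worry is that running before the hour 10 session is just nocturnal activity starting early. That window covers hours 8 to 10, so it would require an advance of more than two hours, specific to methamphetamine, as your water controls share the lighting, handling and timing. Stable nightly onset argues against that.

I would read this as anticipatory running for daily methamphetamine, expressed more strongly late in the subjective day, with the light-entrained rhythm still in place and sessions at about their intended internal times. The stronger response at hour 10 could simply reflect easier expression of running as the active phase approaches. The result doesn't by itself establish a separate drug-entrained oscillator, but it gives you no reason to change the skeleton schedule.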